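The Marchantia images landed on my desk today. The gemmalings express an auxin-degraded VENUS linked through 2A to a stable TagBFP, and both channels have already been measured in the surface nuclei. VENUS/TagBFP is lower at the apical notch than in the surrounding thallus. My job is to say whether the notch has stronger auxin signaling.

I can't assume the ratio would be flat without degradation. In Arabidopsis inflorescence meristems, pRPS5a-driven VENUS-2A-TagBFP dips centrally with no degron at all. That may not carry over to Marchantia, so I need our own baseline from an otherwise identical nondegradable line, imaged the same way. I'll calculate notch/thallus ratios per plant, divide the sensor mean by the control mean, and bootstrap plants from both lines. Only a quotient convincingly below one supports stronger notch signaling. Until then, I'll report the dip without interpreting it.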